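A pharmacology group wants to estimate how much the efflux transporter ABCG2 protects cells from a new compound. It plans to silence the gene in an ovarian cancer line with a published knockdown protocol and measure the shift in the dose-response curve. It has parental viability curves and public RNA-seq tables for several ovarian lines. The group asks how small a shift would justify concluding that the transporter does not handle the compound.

An RNA-seq table arises by sampling fragments from a pool of transcripts. If a gene contributes a fraction p of the protein-coding fragments and N are counted, its expected count is Np. Dividing by the total removes depth, giving:

Parts per million = 1,000,000 × gene value / protein-coding total.

At twenty million reads, one part per million corresponds to about twenty reads. A shallow library can miss such a gene, so a zero matters only when modestly expressed genes such as TBP are well detected. Longer transcripts also yield more fragments, and counts, FPKM and TPM handle this differently, so comparisons hold only to an order of magnitude.

In qPCR, starting material is roughly proportional to 2^−Ct. Dividing the knockdown by its control cancels the baseline, making a fall from plenty look identical to a fall from almost nothing. Yet the dose-response shift depends on how much transporter was removed. Without transporter, no on-target shift is expected even for an excellent substrate. No threshold is therefore meaningful until expression is established, and the procedure follows.

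1. Take untreated or vehicle samples from several unrelated studies, which were not selected for an ABCG2 result. Note questionable controls or identities.
2. Calculate parts per million for ABCG2 and TBP in each.
3. If ABCG2 is consistently below about one, plan on another line despite the published protocol.
4. Measure local stocks by intron-spanning qPCR with positive, no-reverse-transcriptase and no-template controls. Preserve the baseline by calculating 2^−(Ct ABCG2 − Ct TBP). Roughly 1/32 or less, or a mid-thirties Ct, is a warning. Check protein using an antibody proven on positive and negative lysates. Clear expression under assay conditions overrides the tables, since stocks vary and compounds can induce genes.
5. Silence only in expressing cells, verifying protein loss, agreement between siRNAs and rescue. Alternatively, compare overexpression with empty vector to ask whether ABCG2 can confer protection.

Only then should the shift be judged against variation between replicate curves.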